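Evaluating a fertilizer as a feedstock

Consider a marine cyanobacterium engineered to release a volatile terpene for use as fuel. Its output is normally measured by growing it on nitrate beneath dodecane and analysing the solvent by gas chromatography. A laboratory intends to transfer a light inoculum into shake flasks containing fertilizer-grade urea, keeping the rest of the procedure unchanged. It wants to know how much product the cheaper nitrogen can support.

The telling detail is that a sparse culture will meet urea and dodecane together. In limonene-producing Cyanothece PCC 7425, that combination lowers growth and recovered product, even though the solvent has little effect on nitrate growth. Postponing the overlay for 72 hours gives partial relief, with yields of up to about half those on nitrate. For a marine strain, this is a risk to anticipate and test before fixing the schedule.

1. Prepare the organism's usual medium without nitrate, and wash the inoculum in it twice to limit carryover.
2. Inoculate replicate flasks at one density. Give half of them 1 mM urea and the rest 2 mM nitrate, which supplies equal nitrogen.
3. Divide each set three ways. Add 20% (v/v) dodecane immediately, add it after 72 hours, or leave it out. This is the essential comparison.
4. Keep light, temperature and shaking alike. Feed in small portions, such as 1 mM urea on days 4 and 8, with 2 mM nitrate for the controls each time. In PCC 7425, single urea doses exceeding 2 mM curtail healthy growth and reduce biomass.
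5. Follow OD750 in the aqueous phase, and assay all overlays on the same final day.
6. Calculate yield as product concentration in dodecane × dodecane volume ÷ culture volume. Avoid ranking by product per cell, which can flatter a stunted culture.

Read the solvent-free flasks first. If urea supports poor growth even there, the medium or feeding needs attention in its own right. If they grow well while the immediately covered urea flasks fall behind, the solvent is inhibiting growth.

Then choose the schedule. Where early dodecane leaves growth largely intact, keep adding it at inoculation. Where it inhibits growth and the later addition recovers more terpene per litre, evaluate the fertilizer with the later addition.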